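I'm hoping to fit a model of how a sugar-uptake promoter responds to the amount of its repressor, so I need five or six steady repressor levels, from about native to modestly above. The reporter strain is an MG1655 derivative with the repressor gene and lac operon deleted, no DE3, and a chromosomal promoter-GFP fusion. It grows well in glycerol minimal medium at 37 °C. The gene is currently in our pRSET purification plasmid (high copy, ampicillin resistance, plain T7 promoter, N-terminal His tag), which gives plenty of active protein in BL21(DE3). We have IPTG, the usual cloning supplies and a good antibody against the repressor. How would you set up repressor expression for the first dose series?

The reporter strain has no T7 polymerase, and the plasmid's plain T7 promoter has no lac operator, so IPTG would not control it. Stray transcription from a high-copy backbone might still produce repressor, possibly above the native level, but it would not be adjustable. Adding DE3 would bring far more expression than this narrow range needs. The gene has to move.

The His tag need not move with it. Active purified protein is reassuring, but an N-terminal extension could alter DNA binding or turnover, which would distort the fitted parameters. The antibody makes the tag unnecessary. Ampicillin is also destroyed by resistant cells, allowing plasmid-free cells to accumulate and appear derepressed, so I would change markers while recloning.

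IPTG is a sugar analogue, and it could conceivably bind a sugar-responsive repressor. Nothing given suggests that it does, so this merits a control without ruling it out. The lac deletion actually helps, because without LacY there is no uptake feedback to split the culture into induced and uninduced cells. It may also have removed lacI, which I would supply on the plasmid. Glycerol keeps cyclic AMP fairly high, but equally across doses, and modest repressor expression should barely affect growth.

The main remaining risk is leak. Native repressors are often scarce, so a strong promoter could overshoot before any induction. Low copy number and weak translation should bring the floor down.

I would clone the untagged gene behind a tightly repressed lac promoter and weak ribosome-binding site on a kanamycin-resistant pSC101 plasmid carrying lacIq, then grow cultures at six IPTG concentrations for about eight generations of exponential growth. I would measure repressor by quantitative western against the repressor-positive parent and fit to those amounts. I would also confirm that the highest IPTG dose leaves GFP unchanged in a reporter strain with native repressor. I am confident of graded control, but less sure the first construct will reach native levels.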